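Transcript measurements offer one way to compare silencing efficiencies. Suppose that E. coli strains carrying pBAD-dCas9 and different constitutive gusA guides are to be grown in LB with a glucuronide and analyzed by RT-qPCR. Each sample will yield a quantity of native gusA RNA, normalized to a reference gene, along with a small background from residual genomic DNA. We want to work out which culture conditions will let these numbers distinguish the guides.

Let T be unrepressed expression, f the fraction a guide leaves, b background, and s the fraction remaining after arabinose's own suppression. Then measured knockdown is (sT + b)/(sfT + b).

At 0.2% arabinose, s can be small, driving this ratio toward one despite a matched control. Omitting arabinose makes s equal one, while leaked dCas9 can still bring f near 0.01. Therefore, start without arabinose.

That estimate comes from enzyme activity, so verify strong glucuronide induction and guide repression in your RNA. Only if every guide is weak should you titrate upward, keeping s near one.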